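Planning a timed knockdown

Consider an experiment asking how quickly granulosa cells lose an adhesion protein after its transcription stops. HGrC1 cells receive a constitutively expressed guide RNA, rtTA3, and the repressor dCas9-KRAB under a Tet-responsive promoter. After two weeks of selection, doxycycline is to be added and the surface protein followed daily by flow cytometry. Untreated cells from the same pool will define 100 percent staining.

The decisive detail is the host, since HGrC1 was immortalized with a Tet-Off system and still contains tTA. This activator transcribes Tet-responsive genes in drug-free medium. The repressor may therefore have been silencing its target throughout selection, leaving the supposed 100 percent sample already depleted. Doxycycline substitutes rtTA3 for tTA and probably changes little, so an effective guide could appear useless.

Continuous expression is known for other Tet-responsive constructs in HGrC1. Its extension to this design is an inference that can be checked in three steps.

1. Compare raw staining in untreated cells with that in cells carrying a nontargeting guide. Reduced staining suggests that knockdown has already occurred.
2. Measure dCas9-KRAB with and without doxycycline at 0, 24 and 48 hours. A usable baseline must be a small fraction of the treated level.
3. Introduce a Tet-responsive reporter lacking rtTA into parental cells. Strong, doxycycline-suppressible signal indicates tTA.

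Where tTA is active, timed knockdown requires an unrelated switch, such as cumate, transient delivery, or a host whose engineering history excludes tTA.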